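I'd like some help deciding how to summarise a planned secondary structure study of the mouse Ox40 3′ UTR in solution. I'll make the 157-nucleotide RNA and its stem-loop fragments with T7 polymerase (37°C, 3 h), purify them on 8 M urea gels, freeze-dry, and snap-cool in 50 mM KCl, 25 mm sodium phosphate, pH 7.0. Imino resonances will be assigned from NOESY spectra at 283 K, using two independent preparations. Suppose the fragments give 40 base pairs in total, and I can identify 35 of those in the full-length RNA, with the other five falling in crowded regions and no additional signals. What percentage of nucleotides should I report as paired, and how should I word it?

Imino protons of G and U are seen mainly when hydrogen bonding protects them from exchange with water. A Watson–Crick pair contributes one imino signal and a G–U wobble contributes two, and NOEs between neighbouring pairs let you walk along each helix. Once assigned, every pair accounts for two nucleotides. Matching shifts and NOE patterns between a fragment and the full-length RNA indicate that the same stem forms in both.

Snap-cooling could in principle trap an alternative fold, but it favours local hairpins, which also form readily during transcription. To change your count, there would need to be a substantial competing structure, and matching stems with no additional signals give no hint of one. Your claim concerns the purified RNA in solution, so stating how it was folded is sufficient.

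I would report about 51% paired, since 40 pairs involve 80 of the 157 nucleotides, provided that pairs shared by overlapping fragments are counted once. The 35 pairs identified directly account for 70 nucleotides, or 45%. The other five are obscured by overlap, which is no evidence that they have opened, so they belong in the model, marked as inferred.

You could write: “Imino NOESY spectra of the refolded RNA and its stem-loop fragments at 283 K support a secondary structure containing 40 base pairs, involving approximately 51% of nucleotides (80 of 157). Of these pairs, 35 (45% of nucleotides) were identified in the full-length RNA, while five were inferred from the fragments because of spectral overlap. No additional imino signals were detected, consistent with independently folded stem-loops.”

Describe the remaining nucleotides as having no detectable stable pairing, since fraying or transient pairs can exchange too quickly to be seen.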